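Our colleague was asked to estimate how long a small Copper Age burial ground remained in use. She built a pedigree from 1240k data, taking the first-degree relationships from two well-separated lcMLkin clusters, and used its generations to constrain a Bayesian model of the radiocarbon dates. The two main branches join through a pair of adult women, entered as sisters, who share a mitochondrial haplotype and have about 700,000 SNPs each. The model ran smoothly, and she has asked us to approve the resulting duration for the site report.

Confirm how those two women share DNA along their chromosomes before approving the duration. If they are mother and daughter, one branch moves by a generation relative to the other, and the model contains a constraint that is wrong by perhaps two or three decades. Radiocarbon ranges are often broad enough to absorb that without complaint.

Their label rests on k0, the share of the genome lacking any allele identical by descent. lcMLkin can estimate it high enough to place parent and child among siblings, even with coverage and clusters this good. There is too little evidence to give an error rate, so the pair needs a direct test.

She should first impute the women individually with GLIMPSE and run ancIBD, then graph segment number against summed length for all adequately covered pairs, counting segments longer than 12 cM. Near-complete autosomal sharing in a few very long pieces supports mother and daughter. About three quarters, in more pieces, supports sisters.

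Next she should map pseudo-haploid mismatches per overlapping SNP, starting with 1 Mb windows. Taking b as the site's unrelated average, mother and daughter hold near 0.75b, while sisters move among long blocks at b, 0.75b and 0.5b. Each window's error is about sqrt(p(1−p)/n), for rate p and n SNPs, and must be well below 0.25b. If b is 0.24, the levels are 0.06 apart, and widening to 1,000 SNPs brings the error to about 0.012. Secure pairs of each type at similar coverage provide a comparison.

Agreement between these checks outranks k0. If they indicate parenthood, the daughter is the woman also related to the father's family, regardless of adult age at death. The tree should then be checked against everyone's sharing and against runs of homozygosity, since inbreeding alters the expectations.

After treating other ambiguous pairs likewise, she should rerun the chronology. Wherever type or direction stays unresolved, she should report a duration for each permissible tree.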